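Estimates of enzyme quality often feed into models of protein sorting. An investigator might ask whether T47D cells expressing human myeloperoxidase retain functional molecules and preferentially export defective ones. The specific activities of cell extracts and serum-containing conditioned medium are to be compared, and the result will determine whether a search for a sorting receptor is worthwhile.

Only the exported enzyme waits in culture medium before being measured. There, hydrogen peroxide inactivates it irreversibly, regardless of serum, leaving the antigen detectable. This loss, which varies among lines, can imitate selective export of defective protein. Prevent it by including catalase for all 48 hours of conditioning, provisionally at 0.5 µM, with fresh supplemented medium each day. Add 50 nM to the harvest and the extraction buffer. Because catalase consumes assay peroxide, capture myeloperoxidase with antibody and wash before measuring activity. Pursue sorting only if the gap survives adequate protection.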